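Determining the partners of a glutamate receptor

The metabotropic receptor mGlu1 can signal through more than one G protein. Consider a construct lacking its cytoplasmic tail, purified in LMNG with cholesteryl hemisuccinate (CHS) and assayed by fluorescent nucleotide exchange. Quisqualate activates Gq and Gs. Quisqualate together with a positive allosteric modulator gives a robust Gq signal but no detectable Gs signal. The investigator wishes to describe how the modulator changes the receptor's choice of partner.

Such data arise from receptors that have been extracted from a bilayer and surrounded by micelles. Each signal therefore reflects both the ligands and that artificial environment. Even with CHS, detergent can abolish one partner's activation under one ligand condition and spare everything else. It may shift the balance of active states or destabilize the protein, but the mechanism is unsettled. The pattern looks just like ligand-directed selectivity, and controls performed in the same micelles cannot tell the two apart. A matched comparison in lipid is required.

Begin by finding the temperature at which a 30-minute incubation halves radioligand binding, and keep assays well below it. Establish saturating ligand concentrations by titration. Then test each G protein without ligand, with each ligand singly and with the pair. Start from 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS, incubated at 15 °C for 10 minutes.

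The most important step is to repeat this entire panel in lipid, preferably from the same purification. One suitable medium is 12% bicelles made from DMPC and CHAPSO at 2.8:1. Evaluate every response by Dunnett's test against unliganded receptor in the same medium.

Follow with cellular measurements of IP1 for Gq and cAMP for Gs, including the ligand pair. Coexpress a glutamate transporter to lower ambient glutamate. Include full-length receptor, since truncation can itself change the balance of pathways.

A Gs response that returns in lipid is reported as an environment-dependent loss. One that remains absent in lipid and cells supports selection by the ligands. When only detergent data exist, name the detergent, describe the result, and state that the absent bilayer may be responsible and that lipid testing is needed.

The evidence behind this precaution is limited. It does not make all selectivity in detergent artificial, and recovery in bicelles neither excludes distinct active conformations nor proves coupling in neurons.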